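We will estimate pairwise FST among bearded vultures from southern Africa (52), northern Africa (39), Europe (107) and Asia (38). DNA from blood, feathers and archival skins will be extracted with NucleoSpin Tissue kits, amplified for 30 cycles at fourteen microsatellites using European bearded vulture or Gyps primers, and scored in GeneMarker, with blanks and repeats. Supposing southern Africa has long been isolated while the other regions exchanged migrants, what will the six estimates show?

The three comparisons involving southern Africa should give clearly higher FST than the three among northern Africa, Europe and Asia, which should be low. Null alleles could inflate these values, particularly with Gyps primers, and old skins may add allelic dropout. However, nulls at a few of fourteen loci typically shift FST by roughly a hundredth or two, and repeats catch much of the dropout. To manufacture this pattern, failures would have to be common at many loci and concentrated in southern birds. Long isolation drives drift across the whole panel, producing a much larger contrast. The expected reading holds, with three high southern estimates and three low ones elsewhere.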